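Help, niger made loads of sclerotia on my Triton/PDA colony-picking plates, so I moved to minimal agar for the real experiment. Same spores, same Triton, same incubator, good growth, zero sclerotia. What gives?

Almost certainly it's the base medium. Triton induces A. niger sclerotia on potato dextrose, malt extract, oatmeal and Czapek yeast agars, but fails on Aspergillus minimal and even complete medium, for unknown reasons.

Do the experiment on Triton/PDA from a single lot, or malt extract agar with 1% (v/v) Triton. Spread 25 to 100 conidia per plate, since scattered colonies develop differently from a spot or lawn, and match your picking plates' agar depth and sealing. Keep them dark at 30 °C and check colony margins on days 6 and 14, with the parent and detergent-free controls in every run. If PDA fails too, suspect the plating or a new medium batch. Growing on cellophane helps you harvest cleanly, but check that sclerotia still form on it.

If you need minimal agar, you could pilot these changes, though none may work.

1. Swap nitrate for 10 mM ammonium tartrate, or vice versa, and match the starting pH to PDA, about 5.6.
2. Try 2% and 4% glucose, since PDA has 2% and many minimal recipes have 1%.
3. Add 0.1 to 0.5% yeast extract. This is a long shot, as complete medium already contains it, and your medium would no longer be defined.

Run those variants beside Triton/PDA and unchanged Triton/minimal, three plates each, from one spore suspension, scoring weekly for three weeks. Keep your current plates another fortnight, and rinse the conidia off one to check for hidden sclerotia, but pour the new ones now.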